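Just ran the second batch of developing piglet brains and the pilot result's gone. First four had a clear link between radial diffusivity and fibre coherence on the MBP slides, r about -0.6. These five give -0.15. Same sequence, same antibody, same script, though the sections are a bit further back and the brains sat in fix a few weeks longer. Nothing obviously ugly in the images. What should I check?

Check the anatomy first. Moving posteriorly changes the mix of tracts, and in coronal sections you pick up more fibres running through the plane, such as the optic radiation. These can look incoherent on MBP while having low radial diffusivity, which cancels your relationship. Use the principal eigenvector to keep voxels within about 30 degrees of the section plane, and compare the same tracts in both batches.

Then plot radial diffusivity against coherence for each animal on shared axes. A similar slope over a narrower coherence range means r fell because you sampled less variation. Leave out each pilot animal in turn, too, since one brain out of four could have carried the result. Check that ages match, as sparse early myelin makes coherence unreliable. Coherent regions may also have more myelin, so regress on coherence and MBP area fraction together in each batch to see whether density carried part of the pilot link.

Fixation is my second suspect. Extra weeks can shorten T2 and weaken staining without looking ugly, so compare b=0 SNR, mean diffusivity and MBP intensity in a shared structure. Low SNR calls for a longer PBS soak before rescanning any intact tissue, and weak staining for adjusted antigen retrieval. Shifted diffusivity is also a reason to check scan temperature.

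The deciding experiment is to cut sections at matching levels from both batches and stain them together. If they still disagree, report all nine animals' slopes and treat the pilot as a probable overestimate.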